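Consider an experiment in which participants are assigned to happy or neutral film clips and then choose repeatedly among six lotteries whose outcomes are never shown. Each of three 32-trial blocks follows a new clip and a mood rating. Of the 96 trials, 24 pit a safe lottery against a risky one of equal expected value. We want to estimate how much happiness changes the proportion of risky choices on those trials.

Let d be the group difference in block one. Dividing trials evenly assumes that every clip restores d. Yet clips can keep moving ratings while their influence on choice fades, so let each block retain a fraction λ of the previous effect. Block b then contributes d × λ^(b−1).

If it holds a share w_b of the critical trials, the pooled difference is dR, where R = Σ w_b × λ^(b−1). Sample size varies inversely with the squared effect, hence roughly as 1/R².

Equal thirds give R = (1 + λ + λ²)/3. Assuming λ = 0.7, R is 0.73 and recruitment nearly doubles. Assuming 0.45, R is 0.55 and recruitment roughly triples. Placing all 24 trials in block one gives R = 1, so do that and preregister the contrast.

Would extra, later trials help? A participant's proportion over n trials has variance near τ² + p(1−p)/n, with p the mean proportion and τ² the true within-group variance. Add them only if R/√(τ² + p(1−p)/n) rises.

These λ values rest on little evidence, so estimate yours from blockwise pilot choices.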